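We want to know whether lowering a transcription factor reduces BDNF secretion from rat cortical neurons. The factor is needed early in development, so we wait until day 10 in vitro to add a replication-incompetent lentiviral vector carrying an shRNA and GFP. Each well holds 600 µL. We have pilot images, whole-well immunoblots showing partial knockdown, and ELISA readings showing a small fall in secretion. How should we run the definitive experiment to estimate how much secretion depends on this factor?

Start with how a well produces its reading. If a fraction f of neurons is transduced, and each loses a fraction k of its secretion, then, assuming similar and independent neurons:

Relative neuronal secretion = (1 − f) + f(1 − k) = 1 − fk.

A small fall can therefore reflect low coverage. Coverage depends on particles reaching membranes, and maturing neurons build a hyaluronan-rich matrix whose pores can be narrower than the vector. Vector alone appears to miss neurons it could otherwise transduce. Since Polybrene is toxic to neurons, raise f by digesting the matrix.

1. On the day, dissolve bovine testicular hyaluronidase in complete medium at 90 U/mL, three times the final 30 U/mL. Milligrams needed equal units needed divided by the lot's activity in U/mg.
2. A threefold stock must make up one-third of the well, so leave 400 µL of conditioned medium minus the vector volume.
3. Add 200 µL of warm stock, then vector, and rock gently. No preincubation or wash is required.
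4. Leave both for at least 48 hours, then resume one-third medium changes twice weekly.
5. Check death with propidium iodide and Hoechst three and seven days after treatment. Expect no detectable increase, but do not escalate, because 100 U/mL can injure young cultures.
6. Seven days after treatment, measure secretion and obtain f as the fraction of NeuN-positive cells expressing GFP. Total counts would include glia.

The fractional fall relative to control shRNA, divided by f, approximates k if neurons supply the signal.

Give both shRNA groups identical enzyme treatment. Hyaluronan affects neurites and synapses, so compare 0, 10 and 30 U/mL in sister wells, and reduce or omit the enzyme if it shifts baseline secretion. This also checks the gain, which rests on limited evidence and shrinks with culture age.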